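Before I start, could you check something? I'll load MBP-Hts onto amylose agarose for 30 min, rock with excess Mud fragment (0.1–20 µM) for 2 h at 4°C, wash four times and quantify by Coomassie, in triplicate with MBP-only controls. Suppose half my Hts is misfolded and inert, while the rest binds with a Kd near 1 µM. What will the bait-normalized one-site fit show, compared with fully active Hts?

Let's see, Coomassie counts all your MBP-Hts, folded or not, but only the folded half captures Mud. With Mud in excess, its free concentration is close to what you added, so after subtracting the MBP-only background, bound Mud per bait follows 0.5 × [Mud]/(Kd + [Mud]). The inert half only scales the curve.

Is two hours in the cold enough to equilibrate? Even with a sluggish on-rate of 1,000 per molar per second, a 1 µM Kd implies an off-rate of 0.001 per second. That gives a half-time of roughly 12 minutes at worst, and shorter as Mud increases, so you have about ten half-times, which is plenty. Whatever fraction comes off during identical washes will be the same for either preparation, so their ratio holds too.

Your top concentration reaches about 95% saturation, which defines the plateau well. You should see the same hyperbolic shape and the same Kd, near 1 µM, with a Bmax half that of fully active Hts.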